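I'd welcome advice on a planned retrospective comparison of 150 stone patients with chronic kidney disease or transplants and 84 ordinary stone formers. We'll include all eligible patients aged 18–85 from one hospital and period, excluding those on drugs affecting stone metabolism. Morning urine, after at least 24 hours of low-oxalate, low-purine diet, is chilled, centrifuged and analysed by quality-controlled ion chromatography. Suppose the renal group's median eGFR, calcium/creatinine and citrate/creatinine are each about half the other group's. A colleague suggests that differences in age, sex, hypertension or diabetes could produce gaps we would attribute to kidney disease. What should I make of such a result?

My first question is how much your colleague's variables could do. Age, sex, hypertension and diabetes all influence urinary calcium or citrate, but generally by tens of percent, and only the imbalance between groups counts. As a rough illustration, if diabetes lowered citrate by 25% and were 30 percentage points commoner in the renal group, it would create a gap of about 8%. To halve both ratios, I would need several large imbalances acting together, yet hypertension tends to accompany higher calcium excretion. I would expect adjustment to change the size of the gaps without erasing them.

Next I wonder whether creatinine really cancels when one group has half the filtration rate. At steady state, plasma creatinine rises until excretion approximately matches production, so halving eGFR does not halve urinary creatinine output. Renal patients often have less muscle and excrete somewhat less creatinine, but that would raise their ratios. To manufacture this result, they would have to excrete about twice as much, which is implausible.

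I also notice that transplant recipients differ in more than filtration. Calcineurin inhibitors, if your exclusions allow them, can cause tubular acidosis and lower citrate. That could enlarge the citrate gap in that subgroup, but it would not readily explain the low calcium, since these drugs and steroids tend to increase calcium loss. Reduced kidney function explains both, through smaller filtered loads, lower calcitriol, higher parathyroid hormone and acid retention that promotes citrate reabsorption.

I would read the result as a real reduction in urinary calcium and citrate associated with impaired kidney function, and unlikely to be explained by those four characteristics. I would report the log ratios adjusted for them, show transplant and non-transplant patients separately, and expect both ratios to fall with eGFR. The conclusion concerns morning urine relative to ordinary stone formers and does not by itself establish what caused the stones.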